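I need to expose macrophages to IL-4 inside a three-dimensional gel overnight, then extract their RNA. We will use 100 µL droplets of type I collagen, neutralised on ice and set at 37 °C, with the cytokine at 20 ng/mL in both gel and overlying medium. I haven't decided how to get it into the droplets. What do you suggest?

Whenever so little protein might be present as a material solidifies, I ask what drives the setting. A chemistry that attacks even a small mass of protein can remove an entire low dose. Photocured PEG diacrylate can release under 2% of its IL-4 in detectable form, probably through radical damage or tethering, which is why those gels are best loaded after curing.

That loss needs something reactive, and your gel generates nothing of the kind. Neutral collagen assembles into fibrils on warming, with no initiator or radical reaction.

Simply mix it in. Neutralise the cold collagen, add IL-4 to 20 ng/mL along with the cells, dispense and warm the droplets, then cover them with your IL-4 medium.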